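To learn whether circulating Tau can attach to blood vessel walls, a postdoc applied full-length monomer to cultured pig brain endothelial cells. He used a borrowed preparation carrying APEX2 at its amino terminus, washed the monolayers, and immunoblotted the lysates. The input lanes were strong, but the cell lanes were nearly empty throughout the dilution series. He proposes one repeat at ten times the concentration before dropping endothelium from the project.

Another blank blot would not justify dropping these cells. A bulky enzyme on Tau's amino end can prevent surface attachment even though the heparan sulfate-binding repeats are all present. The likely cause is obstruction of a separate binding region near that end, and raising the dose may not overcome it.

The useful repeat changes the position of the enzyme. He should prepare the carboxy-terminal fusion and run it alongside the borrowed protein and unfused APEX2, starting on an easily grown line. Each needs the same molar series around 200 nM, half an hour at 4 °C without serum, and cold rinses. With inputs on the same blot, he can subtract the unfused enzyme's signal dose by dose.

A rising curve for the carboxy-terminal fusion alone would implicate the borrowed construct, and he should return to the endothelium with the new one. If both stay level, untagged Tau is the next test. The orientation effect is not established in pig endothelium, so including both fusions there is worthwhile too.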